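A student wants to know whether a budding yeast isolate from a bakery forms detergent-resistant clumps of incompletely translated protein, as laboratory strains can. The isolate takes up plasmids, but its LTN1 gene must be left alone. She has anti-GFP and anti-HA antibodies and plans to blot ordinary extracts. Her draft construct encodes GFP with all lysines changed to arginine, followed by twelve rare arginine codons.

**1. Would a blot without aggregates show that this isolate cannot make them?**

No. Lacking lysines, the chain escapes Ltn1 and receives alanine-threonine (CAT) tails from Rqc2, but tailing does not ensure detectable aggregation. Lysine-free GFP accumulates poorly, possibly through misfolding, and her design shows no aggregates in plain extracts even in laboratory yeast.

**2. What should she build instead?**

She needs a carrier that tolerates losing its lysines. She should join an HA-tagged Protein A ZZ domain, with arginine replacing every lysine, to a hammerhead ribozyme and in-frame GFP, without an intervening stop. Ribosomes stall where the RNA cleaves. This pairing gives conspicuous aggregates, although the separate contributions of carrier and stall are unknown.

**3. How can she check it in an untested isolate?**

She should put a stop codon before the ribozyme and confirm that ZZ is similarly abundant with and without lysines. She should then run the stalling version beside a laboratory strain, clearing lysates at about 1,000 g for five minutes and blotting the stack too. Aggregates run far above the tailed smear.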